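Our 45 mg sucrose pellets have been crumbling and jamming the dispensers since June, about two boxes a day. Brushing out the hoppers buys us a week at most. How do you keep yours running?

A June start points to humidity. Sucrose pellets take up moisture, soften and shed dust that cakes in the dispenser, so brushing only helps until the next lot gets damp. I'd do one thorough clean and then stop leaving pellets in the hoppers.

1. Unplug and empty the dispensers. Wash the removable discs, hoppers and delivery tubes in warm water, which removes the sugar film that brushing leaves, and dry them overnight. Keep the motors dry and don't oil the pellet path.
2. Start with an unopened container and divide it into airtight jars holding about a week's supply, each with a desiccant pack. If stock is stored cold, let it reach room temperature before opening to avoid condensation.
3. Gently sieve out dust and fragments, load only the day's pellets, and empty the hoppers after the last session. Keep leftovers out of the main stock.
4. Put a humidity logger near the boxes, since levels can spike overnight or after mopping. If it's regularly above about 55 to 60%, ask facilities to adjust the room or run a dehumidifier between sessions, aiming for 40 to 50%. Leave the cubicles open to dry after cleaning.
5. Fire ten pellets per box each morning and count what reaches the cup. Fire one more after each rat so you know which sessions a jam could have affected.

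If freshly opened pellets already crumble between your fingers, suspect a bad lot or shipping damage, particularly if a delivery arrived around June, and ask the supplier to replace it. If the same few boxes keep jamming, swap a dispenser with one from a good box. A fault that follows the dispenser suggests a worn or misaligned disc, while one that stays suggests a kinked or sagging tube.

If you can't keep the room dry, grain-based 45 mg pellets usually cope better. Switch between cohorts, though, because changing the reward midway can shift responding.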